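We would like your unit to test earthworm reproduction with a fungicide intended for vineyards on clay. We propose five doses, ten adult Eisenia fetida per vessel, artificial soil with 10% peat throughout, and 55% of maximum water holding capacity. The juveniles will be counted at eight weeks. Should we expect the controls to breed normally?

A fixed percentage makes me ask which material it was devised for. Such rules can fail when their material changes, just as all-DNA rates overpredict strand exchange involving peptide nucleic acid. In a natural clay, 55% could leave water bound too tightly for good breeding, and we would have to set moisture by suction.

Your vessels, however, contain only the artificial soil for which the 40–60% range works. At 55%, it sits near −40 hPa, where these worms reproduce well. Expect normal controls, typically a few hundred juveniles per vessel from a healthy culture. We will use your proposed moisture, feed weekly and make up weight losses with water in the routine way.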